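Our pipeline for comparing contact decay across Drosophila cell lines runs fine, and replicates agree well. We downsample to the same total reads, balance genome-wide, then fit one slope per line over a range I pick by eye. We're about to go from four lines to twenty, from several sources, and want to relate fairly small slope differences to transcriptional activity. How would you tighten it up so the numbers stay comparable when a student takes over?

Replace the range picked by eye with a fixed one, say 20–200 kb, checked once against local slope plots.

- Downsample to equal filtered, deduplicated cis pairs, since total reads hide quality differences.
- Fit log-spaced bins per arm, with a shared mask for heterochromatin and rearrangements. Keep X separate.
- Record ploidy, copy number and, ideally, pairing by FISH. Contacts between paired homologs count as cis, and an unpaired copy may fold more freely, flattening decay and mimicking higher activity despite downsampling and balancing. Check that your trend holds among arms with similar copy number and pairing.
- Authenticate lines, standardize harvest density and protocol, check cell cycle profiles, and include one reference line per batch.
- Give the student a version-locked pipeline and a test dataset with expected results.

For the transcription analysis, also compare active and inactive regions within each line at matched copy number, and trust only differences exceeding your reference line's batch variation.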